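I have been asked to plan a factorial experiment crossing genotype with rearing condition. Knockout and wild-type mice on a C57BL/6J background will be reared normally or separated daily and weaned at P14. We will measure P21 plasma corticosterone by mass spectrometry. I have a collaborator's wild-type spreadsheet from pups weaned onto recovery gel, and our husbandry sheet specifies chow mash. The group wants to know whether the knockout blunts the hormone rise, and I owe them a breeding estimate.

I can only detect a blunted rise if the wild types have one, and that depends on their food. Low-protein, vitamin-free gel tends to lower weight and raise corticosterone, possibly through malnutrition. Complete chow mash leaves both near normal. I therefore cannot use the spreadsheet's effect, even scaled down, and a more precise instrument will not recover an absent difference.

First, I will settle the question. If we mean separation with adequate nutrition, I will use mash and propose stress reactivity or behavior as the outcome. If we need elevated resting corticosterone, I will use gel and describe the treatment as combined separation and nutritional stress.

Second, if we choose gel, I will match the collaborator's product, formulation, amount, feeding window and chow access. I will read the composition sheet, since some gels are complete and recipes change. The reference regimen is one cup for up to four pups, or two for larger litters, replaced every two to three days.

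Third, I will agree on humane endpoints that cover failure to grow. Any rescue chow will be logged as a treatment change, and gel will never replace chow as a growth aid.

Fourth, I will pilot several litters each of normally reared controls and separated pups on each candidate diet. The evidence covers just one strain at P21, so I need that check. Litters per group are about 16 × (SD/difference)², using the SD of litter means, for 80% power at two-sided α = 0.05. That sizes a two-group comparison, and the genotype interaction will need more. A difference near zero means rethinking the diet or outcome.

Fifth, I will include unseparated pups weaned early onto the same food, so that I can isolate daily separation.

Finally, I will plot corticosterone against weight within each diet and sex, marking genotype. A rise only in underweight pups would suggest, but not prove, a nutritional contribution.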